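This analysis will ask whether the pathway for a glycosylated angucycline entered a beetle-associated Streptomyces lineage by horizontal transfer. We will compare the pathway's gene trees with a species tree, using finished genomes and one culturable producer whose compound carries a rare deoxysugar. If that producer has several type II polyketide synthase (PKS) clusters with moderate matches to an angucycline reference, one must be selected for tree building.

Locus assignment will precede phylogenetics. Scores will only define a shortlist, since a Streptomyces producer, as for griseusin, can be outscored on all core genes by a cluster that also monopolizes the top hits to a structural relative's pathway. Our working hypothesis will be that the locus containing both a minimal PKS and the deoxysugar genes makes the complete compound. Given inconsistent results across labs, we will test this by ketosynthase RT-qPCR for every candidate in matched producing and nonproducing cultures. Trees will be built from the locus that uniquely tracks production.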